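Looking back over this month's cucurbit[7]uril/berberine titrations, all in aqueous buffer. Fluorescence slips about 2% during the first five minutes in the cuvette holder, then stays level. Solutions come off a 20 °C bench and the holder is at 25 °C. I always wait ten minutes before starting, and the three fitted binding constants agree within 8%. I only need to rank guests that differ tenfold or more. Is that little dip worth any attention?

No, it needs no further attention. A 2% dip that levels off within five minutes is what you would expect from a solution warming from 20 to 25 °C. Warming usually reduces fluorescence a little and slightly weakens binding of the dye.

Your ten-minute wait already covers it, and binding constants that agree within 8% are far more precise than you need to rank guests differing tenfold. I would only revisit it if the signal began drifting beyond that wait or the replicate fits started to diverge. Keep this month's results, note the equilibration time in your methods, and carry on as you are.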